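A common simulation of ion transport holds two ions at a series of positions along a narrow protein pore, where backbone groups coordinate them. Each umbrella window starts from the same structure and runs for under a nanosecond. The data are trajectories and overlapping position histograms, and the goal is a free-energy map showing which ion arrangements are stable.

Consider what fills those histograms. A coordinating backbone can respond to its side chain's rotamer s, even if that side chain faces away. At equilibrium, ion positions z therefore follow P(z) = Σₛ P(s)P(z|s).

When flips are rare, short windows replace P(s) with accidental weights. Histograms still overlap, yet a stable state can disappear.

The conditional term remains accessible. Find slow torsions by plotting them per window, restrain each rotamer identically throughout, and run WHAM separately. Removing the restraint's within-basin bias gives Wₛ(z) = −kT ln P(z|s) + Cₛ.

Subtracting Wₛ at reference positions z₀ cancels the unknown Cₛ. Bayes' rule then gives

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT},

where pₛ = P(s|z₀).

To obtain these weights, umbrella-sample the torsion with zero, one and two ions held in place, starting from each rotamer until the profiles agree. Integrate the normalized Boltzmann weight over each basin at z₀. Because coupling is reciprocal, an occupancy that a rotamer stabilizes must shift the population toward that rotamer.

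The combination is standard but untested in this application. Check it by biasing the torsion as a third coordinate.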